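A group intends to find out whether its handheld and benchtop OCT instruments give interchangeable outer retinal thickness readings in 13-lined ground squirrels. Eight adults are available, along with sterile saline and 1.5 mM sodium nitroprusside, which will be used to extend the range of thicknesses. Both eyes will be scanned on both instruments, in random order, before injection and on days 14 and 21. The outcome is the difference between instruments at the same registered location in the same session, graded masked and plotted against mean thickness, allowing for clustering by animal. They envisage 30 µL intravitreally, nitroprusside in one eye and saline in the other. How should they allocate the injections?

Each data point is a difference between two instruments viewing the same retinal location in the same session. Nitroprusside serves only to spread those points over a wider range of thicknesses, so the allocation has to supply both thin and near-normal retina. It does not have to support an unbiased estimate of the drug's effect.

That distinction settles the main concern about treating the two eyes of one animal differently. Nitroprusside, or the response to injury, might affect the fellow eye, which would compromise the saline eye as a control in a toxicity experiment. Here a slightly thinned saline eye still gives a valid comparison, because both instruments measure the same tissue. Reserving separate animals for saline would therefore gain little. Correlation between fellow eyes and across visits is already addressed by allowing for clustering by animal.

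The 30 µL volume would be excessive for a mouse or rat, but the ground squirrel eye is considerably larger, and any transient pressure rise should have resolved long before day 14. Variation in lesion severity is useful, since it fills in intermediate thicknesses. Progression between days 14 and 21, or seasonal change in the retina, cannot separate readings taken in one session, while random instrument order keeps drift under anaesthesia from favouring either device.

Severe damage could blur the layer boundaries and increase disagreement at the thin end. That would be a relevant finding about interchangeability in degenerate retina, and the planned plot of difference against mean would display it. Treating both eyes with nitroprusside would supply more lesions, but at the risk of blinding a strongly visual animal and losing near-normal readings at the later visits. Unilateral treatment lets all eight animals contribute across the range.

The envisaged design should go ahead. Randomly assign four squirrels to receive 30 µL of nitroprusside in the right eye and four to receive it in the left, with 30 µL of saline in each fellow eye.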